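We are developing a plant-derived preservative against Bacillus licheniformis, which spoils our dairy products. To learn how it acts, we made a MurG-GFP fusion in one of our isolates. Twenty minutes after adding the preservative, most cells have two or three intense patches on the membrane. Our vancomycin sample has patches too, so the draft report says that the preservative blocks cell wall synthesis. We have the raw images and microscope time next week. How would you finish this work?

Hold that conclusion, because depolarization can produce the same patches. In Bacillus subtilis, valinomycin clusters fluid membrane domains, and MurG gathers with them.

Start by examining the signal outside the patches, scoring small foci and cytosolic fluorescence separately. In B. subtilis, small foci survive valinomycin, vanish with vancomycin, and give way to cytosolic signal with nisin.

Those patterns come from one drug per class and may not transfer to your species, so run all three beside the preservative. Use doses that slow growth by 50–70% without lysis. For valinomycin, start near 10 µg/mL with 300 mM KCl and include a matching medium control. Treat at an OD600 near 0.3 and image phase-dense cells at 10 and 30 minutes, since small foci dwindle with time.

Base the report on more specific assays, also validated in your isolate. Test depolarization with both DiSC3(5) and GFP-MinD. Then overlay two GFP-MreB images taken 30 seconds apart, judging only unclustered, membrane-bound signal. Complete overlap supports arrested wall synthesis, whereas continued movement argues against it.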